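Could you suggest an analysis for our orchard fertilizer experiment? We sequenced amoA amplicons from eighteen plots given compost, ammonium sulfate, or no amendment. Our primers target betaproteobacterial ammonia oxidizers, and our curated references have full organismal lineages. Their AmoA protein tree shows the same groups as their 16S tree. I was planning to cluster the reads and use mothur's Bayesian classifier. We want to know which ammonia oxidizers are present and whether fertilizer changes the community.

Your plan is suitable. Functional genes need special reference labels when their history conflicts with organismal taxonomy. In nrfA, for example, close gene relatives can belong to different phyla, which divides the bootstrap votes, and the remedy is to prefix each rank with the gene clade. Your protein and 16S trees recover the same groups, so ordinary lineages already describe your sequences and prefixes would add little.

1. Filter the reads for quality, and remove chimeras and sequences that do not translate as AmoA.
2. Align the reads and references, and trim both to the amplified region so that they cover the same positions.
3. Cluster as you normally would. In mothur, OptiClust at 97% similarity is a reasonable starting point. Choose a representative sequence for each OTU.
4. Prepare the taxonomy file with the existing lineages from domain to genus, checking that spellings and the number of ranks are consistent.
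5. Hold out some references and classify them against the rest. Try bootstrap cutoffs from 50 to 80, and choose one with an acceptable error rate. The cutoff measures support for an assignment rather than percent identity.
6. Run classify.seqs on the representatives and report each at its deepest supported rank. Expect names such as Nitrosospira and Nitrosomonas, and remember that several distinct OTUs can share a genus.
7. Rarefy the full OTU table to a common depth, calculate Bray-Curtis dissimilarities, and test fertilizer with PERMANOVA, treating plots as replicates and respecting any blocks. Check dispersion too, and repeat the rarefaction about ten times to see whether the conclusion holds.
8. Identify the OTUs that differ among treatments, correcting for multiple tests, and confirm the important ones on your protein tree.

You can then report the fertilizer responses under the usual organism names.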